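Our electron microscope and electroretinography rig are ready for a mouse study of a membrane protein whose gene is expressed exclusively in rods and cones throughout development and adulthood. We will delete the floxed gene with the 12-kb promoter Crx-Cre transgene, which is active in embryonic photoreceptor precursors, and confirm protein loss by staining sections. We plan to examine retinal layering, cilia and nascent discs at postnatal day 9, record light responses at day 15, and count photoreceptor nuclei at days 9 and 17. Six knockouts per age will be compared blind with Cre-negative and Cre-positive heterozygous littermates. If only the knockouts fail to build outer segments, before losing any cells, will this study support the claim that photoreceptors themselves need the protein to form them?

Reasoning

Crx-Cre can recombine outside rods and cones, including in bipolar cells and the pineal gland, so the driver alone would not assign a defect to photoreceptors. Here, however, the gene is expressed only in rods and cones at every age. Deleting it elsewhere removes no protein, leaving no credible route through the inner retina or pigment epithelium. Deletion also begins in precursors, days before discs appear and more than a week before examination for many cells, and staining will reveal any protein that persists.

Timing could matter if outer segments formed and then degenerated before anyone looked. Mouse connecting cilia develop during the first postnatal week, and discs are appearing by about days 8 to 10. Day 9 therefore catches the start of construction, leaving almost no interval for an earlier round of building and loss. Littermates show what should be present at that age, while layering and nuclear counts show whether the cells are still in place. By day 15, normal retinas give clear light responses, and the day 17 counts track any subsequent degeneration.

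Cre toxicity or an effect of the transgene insertion would also appear in the Cre-positive heterozygotes, so a defect confined to knockouts excludes both as sufficient explanations. Six animals per age would be few for a subtle change in length, but failure to build the structure is a large effect. If all six knockouts were affected and six controls were normal, the chance of that exact separation arising at random would be one in 924, counting each mouse once. Blind assessment protects the comparison further.

None of these concerns undermines the design, and the study should go ahead as planned. The stated result would strongly support the claim that photoreceptors themselves need the protein to form outer segments, because it is lost from the only cells that make it and the failure precedes their death.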